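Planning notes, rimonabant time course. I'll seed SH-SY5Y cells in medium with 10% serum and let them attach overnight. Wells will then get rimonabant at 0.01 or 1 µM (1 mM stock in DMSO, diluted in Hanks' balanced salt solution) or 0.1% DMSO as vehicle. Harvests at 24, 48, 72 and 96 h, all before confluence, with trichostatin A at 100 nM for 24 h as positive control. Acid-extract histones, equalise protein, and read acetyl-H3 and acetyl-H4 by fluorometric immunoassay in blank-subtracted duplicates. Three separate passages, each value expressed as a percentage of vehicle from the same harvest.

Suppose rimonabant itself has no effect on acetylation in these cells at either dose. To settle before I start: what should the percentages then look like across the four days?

Let's start with what we're dividing by. Acetylation may drift as cells grow and use up their medium, but each treated well is compared with vehicle from the same harvest, so shared drift cancels.

Could days in DMSO shift that baseline? At 1 µM, our thousandfold dilution gives 0.1% DMSO, so any solvent effect cancels too. At 0.01 µM, diluting in Hanks' leaves only 0.001%, so we have a mismatch. If vehicle raised acetylation by 25%, an inert low dose would read 80%. However, DMSO's marked effects on differentiation and chromatin generally come at around 1–2%. At 0.1%, we'd expect a small shift, probably lost in the variation from extraction and immunoassay, which I'd roughly put at 10–20%.

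So we should expect both marks at both doses to sit near 100% on all four days, with scatter and no consistent trend, while trichostatin A reads clearly higher. The two doses may wobble together because they share a denominator. We can remove the small solvent uncertainty for free by bringing every well to 0.1% DMSO with equal volumes of Hanks', but our prediction remains a flat line.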